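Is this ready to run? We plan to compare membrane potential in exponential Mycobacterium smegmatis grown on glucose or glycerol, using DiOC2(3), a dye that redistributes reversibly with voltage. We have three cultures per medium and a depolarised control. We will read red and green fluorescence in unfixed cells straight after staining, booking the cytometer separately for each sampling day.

Whenever a schedule revolves around keeping samples alive, I ask whether the signal really needs that, since many labels outlive their cells. Healthy M. tuberculosis stained with calcein violet-AM and Sytox green still scores about 90–95% live after formaldehyde, so expecting heavy losses there is mistaken.

Such persistence needs something durable to be left behind, as when esterases convert the calcein reagent into a retained product. Your dye moves in and out according to the present voltage. Fixation collapses that voltage, removing the very thing that holds the dye's distribution in place.

Keep your bookings, and read the cells live against the depolarised control, as planned.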